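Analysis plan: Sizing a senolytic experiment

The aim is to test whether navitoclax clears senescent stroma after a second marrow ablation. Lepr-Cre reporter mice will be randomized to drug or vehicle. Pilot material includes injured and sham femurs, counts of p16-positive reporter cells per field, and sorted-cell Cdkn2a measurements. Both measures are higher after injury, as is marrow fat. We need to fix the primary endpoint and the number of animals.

Sample size will be set after the pilot has been rescored by cell type. Repeated ablation generates reporter-bearing adipocytes that may account for most p16 staining, so a drug effect on pooled counts could be unrelated to stroma. The Cdkn2a measurements come from a mixed fraction depleted of mature fat and cannot resolve this.

1. Pilot sections will be labeled for p16, perilipin and LepR, with nuclei assigned in three dimensions.
2. Reporter cells will be recorded as adipocytes, perilipin-negative LepR-positive stroma, or other.
3. Total (N) and positive (P) cells per marrow area will give each type's rate, P/N, and share, P/ΣP, in every mouse.
4. Injured and sham values of N and rate will be compared within sex.

If injury raises the stromal rate, that rate becomes the endpoint, and its between-mouse variance will enter the power calculation. If the increase is confined to adipocytes, the aim will be revised before dosing. Neither outcome is assumed, as prior evidence is sparse. Any benefit to stromal function will require separate colony and osteogenesis assays.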